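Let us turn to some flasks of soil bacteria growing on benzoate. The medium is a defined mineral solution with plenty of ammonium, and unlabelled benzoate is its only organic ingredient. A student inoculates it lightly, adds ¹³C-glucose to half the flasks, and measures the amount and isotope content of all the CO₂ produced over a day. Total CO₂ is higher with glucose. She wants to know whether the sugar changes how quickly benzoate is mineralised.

A hasty report would credit all that extra gas to benzoate, although some of it came from the sugar. She must separate the sources in the usual way. With A as atom% ¹³C, benzoate-derived CO₂ equals total CO₂ × (A_glucose − A_amended)/(A_glucose − A_control). She then subtracts the CO₂ from the flasks without glucose.

Now, you may remember that this calculation can mislead us about decomposition in soil. There, microbes can respire added sugar while breaking down organic matter to obtain nitrogen. Native CO₂ may fall even as gross nitrogen mineralisation rises, which is why we run ¹⁵N pool dilution in parallel.

But look at what is in these flasks. Benzoate contains no nitrogen, and the medium holds no humus or protein. The bacteria take their nitrogen from the ammonium supplied. There is no nitrogen release from benzoate for a second tracer to uncover.

So she goes ahead with the carbon data. If the unlabelled CO₂ is reliably lower across replicates, she reports that glucose slowed benzoate mineralisation that day.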